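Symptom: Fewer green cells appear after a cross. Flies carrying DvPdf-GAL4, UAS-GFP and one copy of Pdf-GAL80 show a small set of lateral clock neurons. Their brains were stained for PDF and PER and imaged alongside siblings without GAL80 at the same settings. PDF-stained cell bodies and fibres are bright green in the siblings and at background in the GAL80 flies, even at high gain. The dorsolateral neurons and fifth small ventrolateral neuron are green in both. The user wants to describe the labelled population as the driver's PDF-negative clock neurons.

Diagnosis: The cross is working as intended, and the description is correct.

Subtracting a GAL80 promoter's cells from a driver's pattern goes wrong when some of those cells make too little GAL80 to bind the GAL4 present. Strongly driven cells are the main candidates, particularly with a single GAL80 copy. Such escape shows up as GFP remaining in cell bodies or fibres that were supposed to be dark.

Here, the cells to be removed were identified by PDF staining in the very genotype being described, and neither their cell bodies nor their fibres retain GFP. The bright siblings show that the driver is active in those cells and that the imaging would have detected it. This also agrees with the known ability of Pdf-GAL80 to block this driver in PDF neurons.

Action: Subtract the PDF neurons as usual. Count the remaining GFP-positive, PER-positive cells in each hemisphere and report them as the driver's PDF-negative clock neurons. State the insertions and copy number in the legend. No second GAL80 copy or further cross is needed.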